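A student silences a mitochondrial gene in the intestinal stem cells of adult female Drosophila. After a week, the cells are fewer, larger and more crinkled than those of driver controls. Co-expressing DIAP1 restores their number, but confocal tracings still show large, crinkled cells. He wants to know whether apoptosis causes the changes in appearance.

**1. Most people would first compare the protected cells with driver controls. Why is that insufficient?**

DIAP1 itself can enlarge these cells, and larger ones are more crinkled regardless of genotype.

**2. What would support apoptosis-independent enlargement?**

Silenced cells with DIAP1 must be larger than age-matched cells expressing only DIAP1. Comparable enlargement is inconclusive.

**3. How should he judge crinkling?**

He should calculate 4π × area/perimeter² for cells of similar area, then compare gut medians for the combination against DIAP1 alone (persistence) and silencing alone (rescue).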